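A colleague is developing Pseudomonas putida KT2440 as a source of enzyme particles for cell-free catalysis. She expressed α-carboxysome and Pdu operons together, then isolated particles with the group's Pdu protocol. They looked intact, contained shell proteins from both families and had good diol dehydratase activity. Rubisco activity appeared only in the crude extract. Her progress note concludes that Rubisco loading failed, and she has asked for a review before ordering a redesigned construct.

The redesign should wait. A Pdu purification can leave Rubisco-filled carboxysomes behind despite their similar size. Shell proteins mix between the two types, so her blot does not show that both were recovered. She should split a new culture before lysis and run both protocols unchanged, saving every fraction. The cause of the selectivity is unknown, which makes a hybrid protocol a gamble.

For the carboxysome half, she should proceed as follows.

1. Wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Resuspend in TEMB with 10% CelLytic B and protease inhibitors. Sonicate twelve times for 30 seconds, with 30-second rests.
3. Clarify at 12,000 × g for 10 minutes. Pellet at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and spin through 10–50% sucrose at 105,000 × g for 30 minutes. Immunoblot to find the particles, probably near 40%.

The Pdu half needs these steps.

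1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Mix this buffer 2:3 with B-PER II. Per 400 mL of culture, use 25 mL containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently for 50 minutes at room temperature.
3. Clarify at 12,000 × g for 10 minutes, then pellet at 20,000 × g for 20 minutes.
4. Wash with the buffer-detergent mixture. Resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear with three one-minute spins at 12,000 × g.

Each product needs both enzyme assays, both shell blots and electron microscopy. If Rubisco remains absent, she should search the saved fractions. Selectivity is established only in Salmonella, so single-operon P. putida strains should go through both procedures. Two-colour imaging of the cargoes in intact cells will help reveal doubly loaded particles that purification could miss.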